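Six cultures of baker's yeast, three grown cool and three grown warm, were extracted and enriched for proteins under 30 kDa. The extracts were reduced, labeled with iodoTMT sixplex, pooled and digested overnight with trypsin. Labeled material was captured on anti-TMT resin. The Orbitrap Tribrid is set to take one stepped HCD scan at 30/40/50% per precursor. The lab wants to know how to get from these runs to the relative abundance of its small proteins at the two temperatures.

Start from what a usable spectrum must contain. Backbone cleavage supplies the identity, and cleavage within the tag supplies six reporters. The yield is therefore identifications × fraction containing cysteine × fraction of those with complete reporters.

The last factor collapses when the two cleavages need very different energies. That happens with intact iodoTMT-labeled proteoforms, where stepped HCD may leave only a quarter complete and it pays to pair 25% CID with 80% HCD.

Here, however, the pool was digested with trypsin. The precursors are peptides, which give sequence ions and reporters within the same ordinary energy range. Completeness should be high, and resin capture makes the cysteine fraction high too. A second scan would reduce the first factor with little to gain in the third, so the planned single scan is the right choice.

Each reporter's intensity is approximately proportional to the amount of that peptide contributed by one culture, plus signal from anything co-isolated. The usual analysis follows from this.

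1. Acquire stepped HCD as planned, with a narrow isolation window and a scan range covering the reporters at m/z 126 to 131.
2. Search for tryptic peptides with iodoTMT on cysteine, and filter to a 1% false discovery rate.
3. Extract reporter intensities and apply the reagent lot's isotope impurity corrections.
4. Remove spectra with weak signal or heavy co-isolation, which pulls ratios toward one.
5. Normalize the channels for loading, assuming most proteins are unchanged.
6. Sum the unique cysteine-containing peptides of each protein within each channel, and take log2 values.
7. Subtract the mean of the cool cultures from the mean of the warm ones, test the difference across replicates, and correct for multiple testing.

A routine count of missing channels in the first run will confirm that the settings work. The resulting ratios describe proteins, since digestion generally loses the link between a peptide and its particular proteoform.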